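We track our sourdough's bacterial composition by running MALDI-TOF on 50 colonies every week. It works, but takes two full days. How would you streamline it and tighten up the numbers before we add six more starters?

I'd move routine profiling to batched 16S sequencing and keep MALDI-TOF for spot checks. Fifty colonies give margins of up to ±14 percentage points, and halving that takes 200 per starter.

1. Sample each starter at a fixed time after feeding, record pH and freeze duplicate 1 g portions.
2. Keep a viable count, since sequencing gives only proportions. Spot 10 µl dilutions in triplicate on maltose-supplemented MRS (pH 5.4) with fresh yeast extract and 100 mg/l cycloheximide. Incubate anaerobically at 30°C for 48 to 72 hours.
3. Extract DNA monthly with a bead-beating kit, including a blank, a mock community and a few duplicates to measure technical noise.
4. Outsource full-length 16S, which separates lactobacilli better than V4. Aim for 10,000 bacterial reads per sample after removing flour chloroplast and mitochondrial reads.
5. Run both methods for three or four weeks before expanding. Expect some offset, because 16S copy numbers vary and some species grow poorly on plates.

If you need results within the week, stay with MALDI-TOF, using direct smears with 1 µl of 70% formic acid and then matrix. Picking 24 random colonies per starter will track the dominant species. If the same few species always dominate, species-specific qPCR gives same-day numbers, though it misses newcomers.

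Freeze a glycerol stock of each starter now so you can restore any that drift.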